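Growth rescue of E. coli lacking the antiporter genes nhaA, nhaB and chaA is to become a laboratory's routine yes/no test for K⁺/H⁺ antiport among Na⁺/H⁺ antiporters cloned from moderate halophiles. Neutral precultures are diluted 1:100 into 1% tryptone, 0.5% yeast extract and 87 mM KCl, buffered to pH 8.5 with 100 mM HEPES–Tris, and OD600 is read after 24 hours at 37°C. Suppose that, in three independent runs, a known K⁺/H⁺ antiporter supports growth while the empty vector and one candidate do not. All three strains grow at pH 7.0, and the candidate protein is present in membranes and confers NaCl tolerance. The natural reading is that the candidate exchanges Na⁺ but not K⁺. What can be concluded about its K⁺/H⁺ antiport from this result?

The controls show that the assay can detect one K⁺/H⁺ antiporter and that the candidate is made and functional. But what does rescue actually demand? With only 87 mM KCl, which all three strains tolerate at neutral pH, the main challenge is alkalinity. The transporter must import protons fast enough to hold the cytoplasm near pH 7.5 to 7.8 against an external 8.5.

Could potassium be limiting? The exported ion comes from the cytoplasm, which holds perhaps 200 to 300 mM. That would satisfy a transporter with an affinity in the tens of millimolar, so supply is unlikely to be the main obstacle.

The driving force is tighter, though. The outward potassium gradient is about threefold, while protons must enter against a five- to tenfold gradient. A one-for-one exchanger gets no help from the membrane potential, so it would stall about half a unit below the external pH, around 8.0, and do worse against a continuing alkaline load. An exchanger importing more protons than it exports potassium can use that potential and keep going. Two real K⁺/H⁺ antiporters could therefore give opposite results.

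Does the NaCl tolerance close that gap? It shows useful sodium export under the conditions of that test, but says nothing about potassium turnover at pH 8.5. The candidate could be slow or largely switched off there. Recovering from a 1:100 dilution takes nearly seven doublings, so activity supporting only one or two could look negative in all three runs.

So the candidate fails to rescue alkaline growth in this medium, and its K⁺/H⁺ antiport remains undetermined. Before calling it sodium-specific, I would measure potassium-driven dissipation of a pH gradient in everted vesicles from about pH 7 to 9, with sodium and empty-vector comparisons.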